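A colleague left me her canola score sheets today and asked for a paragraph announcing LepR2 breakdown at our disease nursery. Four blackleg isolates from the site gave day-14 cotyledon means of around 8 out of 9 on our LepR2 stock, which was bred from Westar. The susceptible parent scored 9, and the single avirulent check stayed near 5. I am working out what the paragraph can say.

Scores like these arise either when an isolate escapes LepR2 or when the host background expresses the gene too weakly to contain an avirulent one. Weak hosts still restrain some isolates, so her check can't tell me which happened. I need all four on a strong line, Topas-LepR2, calibrated with several avirulent isolates and a virulent one. With ordinary Topas fully diseased beside it, clear resistance will indicate avirulence, while comparable collapse will indicate virulence. For now, my paragraph will say that their status is unresolved, and the announcement must wait.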